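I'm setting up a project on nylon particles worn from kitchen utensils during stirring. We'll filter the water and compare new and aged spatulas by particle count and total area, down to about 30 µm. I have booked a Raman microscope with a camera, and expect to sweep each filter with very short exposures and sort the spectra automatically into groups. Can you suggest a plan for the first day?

Spend that day testing the sweep. Fast maps with clustering lose both particles and area with polylactide. Whether your nylon will suffer is an open question for your setup, especially as labs get differing results. Faint spectra seem the best explanation, but you can choose a method without resolving that, since a direct comparison reveals the loss whatever its source.

Prepare a flat, lightly loaded filter for each kind of spatula, so that particles do not touch. Photograph a few fields in darkfield, giving your smallest particles more than 50 pixels each; 3 µm per pixel will do. Outline them with an adaptive Gaussian threshold tuned against hand-marked images, and take counts and estimated areas from those outlines. Identify each particle by library matching of a roughly 20-second spectrum from near its centre, recording failures as unidentified.

Now sweep the same fields and overlay the results. If confirmed counts and outlines agree closely enough to distinguish new spatulas from aged ones, carry on sweeping. If not, give the remaining bookings to optical targeting.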